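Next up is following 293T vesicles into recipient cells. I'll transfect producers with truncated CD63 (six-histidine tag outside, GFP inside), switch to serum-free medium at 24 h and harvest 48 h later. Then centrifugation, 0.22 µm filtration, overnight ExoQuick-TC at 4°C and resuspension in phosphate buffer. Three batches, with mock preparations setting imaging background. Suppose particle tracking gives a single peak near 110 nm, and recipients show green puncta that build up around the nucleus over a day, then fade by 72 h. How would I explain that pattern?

The pattern is best explained by endocytosis of the vesicles, transport to late endosomes and lysosomes, and degradation. Puncta represent endosomes holding labelled vesicles, and they gather around the nucleus as dynein carries them inward along microtubules. Fading reflects acid quenching and proteolysis of GFP, plus dilution as cells divide.

Could the tag have resized the vesicles enough to change their route? GFP is only about 4 nm long and faces inward, and the histidine tag is tiny. A large distortion should show in particle tracking, yet a single 110 nm peak is typical of native small vesicles. These are therefore reasonable stand-ins for following uptake over the three days.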